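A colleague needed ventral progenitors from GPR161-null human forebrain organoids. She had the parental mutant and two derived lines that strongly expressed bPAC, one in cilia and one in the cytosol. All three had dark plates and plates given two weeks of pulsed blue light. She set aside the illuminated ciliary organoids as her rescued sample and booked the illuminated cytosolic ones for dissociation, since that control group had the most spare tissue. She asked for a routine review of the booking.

The detail that stands out is two weeks of light on a strongly expressed cyclase. Her choice relies on cytosolic cAMP leaving Hedgehog signalling alone, as it can in zebrafish and cultured cells. In these organoids, prolonged cAMP elevation suppresses ventral fate whether it comes from ciliary bPAC, cytosolic bPAC or forskolin. Her control has therefore received a dorsalising treatment.

She should collect from the parental mutant, lit or dark, and skip both illuminated bPAC groups. Dark bPAC lines are a second choice. With the F198Y variant, they should have similar or somewhat fewer ventral cells than the parent, whereas wild-type bPAC leaks enough to restore some dorsal fate.

Before dissociating, she should stain siblings for NKX2.1 and NKX2.2, scoring PAX6 separately because it need not move in the opposite direction. FOXA2 and GSX2 will help establish the region, since GPR161 loss can give hypothalamus-like tissue.

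The evidence comparing compartments is thin, and some ventral cells may remain after illumination. Those sibling stains will show how large the loss is in her cultures.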